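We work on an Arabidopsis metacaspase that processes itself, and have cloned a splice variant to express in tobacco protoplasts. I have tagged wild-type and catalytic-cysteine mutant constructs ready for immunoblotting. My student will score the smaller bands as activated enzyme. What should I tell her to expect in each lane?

Prepare her for either an intact mutant or two similar lanes. The mutation removes only self-cleavage, which may be minor for this variant, and tobacco proteases can still cut the protein. Limited evidence from the calpain-3 variant hMp84 in melanoma cells indicates that lanes can match even when essentially only the wild type does harm. Have her compare fragment signal divided by fragment plus full-length signal at matched times. Only the drop in the mutant reflects your enzyme's activity, and she should score activation by substrate cleavage.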